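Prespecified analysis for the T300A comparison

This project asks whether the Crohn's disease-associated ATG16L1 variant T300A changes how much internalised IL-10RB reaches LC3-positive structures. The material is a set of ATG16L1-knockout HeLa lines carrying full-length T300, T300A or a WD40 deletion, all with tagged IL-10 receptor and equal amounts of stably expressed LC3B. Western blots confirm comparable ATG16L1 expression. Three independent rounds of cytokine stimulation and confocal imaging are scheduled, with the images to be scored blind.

The primary comparison will use IL-10 stimulation under bafilomycin A1. With cytokine alone, contact with LC3 is probably too fleeting to register, and uniformly low values could be mistaken for normal T300A function. Needing the WD40 domain does not make this overlap bafilomycin-sensitive, even though V-ATPase-driven lipidation has both properties.

Provisional conditions are 100 nM drug for 90 minutes, followed by 50 ng/ml IL-10 for 30 minutes without washout. A pilot on the T300 and deletion lines will identify the shortest exposure that distinguishes them clearly.

The outcome is the fraction of receptor vesicles per cell that carry LC3. Vesicle number, which WD40 loss also reduces, is a secondary outcome. Since the drug builds up ordinary autophagosomes, we will include unstimulated, drug-treated wells and estimate coincidence by displacing one channel.

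Relative activity will be calculated as (T300A − deletion)/(T300 − deletion), only when the references separate. Sensitivity to mild variants is unproven, so we will report variation between rounds and will not treat a null result as proof of equivalence.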